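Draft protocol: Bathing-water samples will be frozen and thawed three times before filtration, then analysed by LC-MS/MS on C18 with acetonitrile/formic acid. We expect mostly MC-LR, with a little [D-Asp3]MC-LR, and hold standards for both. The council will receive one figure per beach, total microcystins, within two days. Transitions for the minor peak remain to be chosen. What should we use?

Comments: Missing the material inside cells would be most reviewers' concern, but freezing and thawing releases it. The minor peak could, however, contain several related compounds, and overlapping signals inflate whichever one is named. DNA repair assays suffer similarly when doubly nicked, unrepaired molecules yield the same fragments as repaired ones.

Here, isomers lacking an Adda backbone methyl may coelute with [D-Asp3]MC-LR and share its generic fragments. Measuring that variant individually would require 539.3 and 375.2. Yet the isomers are themselves microcystins and belong in the requested total, so the usual ions are appropriate.

1. Quantify the minor peak on 981.5 → 135.1 against the [D-Asp3]MC-LR standard.
2. Qualify on 213.1, applying the normal retention and ion-ratio criteria.
3. Add this summed-isomer value to MC-LR and any other microcystins measured, and report the total.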